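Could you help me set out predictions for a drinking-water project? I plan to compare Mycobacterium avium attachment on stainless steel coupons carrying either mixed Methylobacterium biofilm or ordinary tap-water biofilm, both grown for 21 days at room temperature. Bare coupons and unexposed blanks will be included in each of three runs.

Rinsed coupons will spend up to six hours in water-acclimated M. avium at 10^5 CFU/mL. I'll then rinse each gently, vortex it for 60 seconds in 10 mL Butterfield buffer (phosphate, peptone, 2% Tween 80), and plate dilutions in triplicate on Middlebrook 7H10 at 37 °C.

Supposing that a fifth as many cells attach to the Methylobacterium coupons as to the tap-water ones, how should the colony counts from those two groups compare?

I'll follow the cells from the suspension to the plate. The gentle rinse removes those that are merely carried in the water film, leaving the attached population I want. Little should happen to its size by growth or death, because M. avium divides slowly and, once acclimated, easily survives six hours in water.

At the vortex, each cell either enters the buffer or stays on the steel. Could Methylobacterium matrix hold on to cells and mimic poor attachment? To create a fivefold gap by itself, it would have to cut recovery from, say, 80% to 16%. A minute of vortexing in 2% Tween 80 is well suited to releasing hydrophobic mycobacteria, and these recent arrivals should sit near the biofilm surface. Even cells that stay bound to detached matrix can form colonies. Recovery may differ modestly, but I see no reason for a difference that large. The detergent also limits clumping and losses to the tube wall.

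On the plate, resident organisms arrive alongside M. avium, and 7H10 is only partly selective. Methylobacterium generally grows poorly at 37 °C and is recognisably pink, while the unexposed blanks will reveal any tap-water organisms that could crowd the plates or be miscounted. Both groups go into the same 10 mL, so dilution preserves their ratio.

I would therefore predict about a fifth as many M. avium colonies from the Methylobacterium coupons as from the tap-water coupons, at the same exposure time, area and dilution. That is an 80% reduction, or about 0.7 log10.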